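A block of fixed brain can swell to three times its volume when detergent strips out its lipids. MRI contrast between grey and white matter almost vanishes, but blaming lipids alone probably exaggerates their share, since everything left has been diluted.

In a bacterial kinase, changing tail tyrosines to phenylalanine prevents their phosphorylation. Yet the mutant can act like the phosphorylated protein, probably because the swap also breaks a contact between subunits. The inferred effect on polysaccharide production then comes out backwards.

Each treatment changes more than it was chosen to change.

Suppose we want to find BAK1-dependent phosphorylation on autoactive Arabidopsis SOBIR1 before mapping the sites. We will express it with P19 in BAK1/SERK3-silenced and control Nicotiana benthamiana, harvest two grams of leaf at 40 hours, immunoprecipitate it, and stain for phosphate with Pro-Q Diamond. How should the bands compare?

Here too, a broad intervention stands in for a narrow one, so its side effects will be charged to the intended target.

| Intervention | Meant to remove | Also disturbs |
|---|---|---|
| Detergent | Lipid | Tissue volume |
| Tail substitution | Phosphorylation | Subunit contact, probably |
| BAK1 silencing | Signalling support | Receptor amount |

Expect a fainter band after silencing, possibly too faint to measure. Reading it all as lost phosphorylation would overstate the dependence on BAK1.

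The direction has to be learned: kinase-dead SOBIR1 accumulates more, but SOBIR1 deprived of BAK1 accumulates less, for reasons still unproven. Add unsilenced plants co-expressing a neutral control, wild-type BAK1, or the untagged dominant negatives D416N or C408Y. Start at OD600 0.5 per construct and 1 for P19, adjusting until receptor levels match. Follow Pro-Q with Sypro Ruby protein stain, and compare Pro-Q divided by Sypro, using kinase-dead SOBIR1 to gauge background.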